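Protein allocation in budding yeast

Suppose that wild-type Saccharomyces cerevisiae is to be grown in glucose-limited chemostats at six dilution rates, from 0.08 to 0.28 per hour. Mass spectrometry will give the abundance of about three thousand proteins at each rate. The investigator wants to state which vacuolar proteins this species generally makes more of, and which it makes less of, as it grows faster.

A line through these six points describes this chemostat series. A statement about the species needs more support. In E. coli and B. subtilis, such slopes often differ between datasets, and about a third to a half of genes, including nearly flat ones, lack a consistent direction. The cause could be measurement error or real environmental effects. The same disagreement is not established for yeast, so the investigator should test for it.

Obtain independent steady-state yeast datasets covering many conditions, each with at least a twofold span of growth rates. Match the genes, express abundances as copy fractions, and regress ln(fraction) on growth rate within each dataset. Then compare the signs and sizes of each protein's slopes.

Where they agree, the conclusion does not rest on the choice of dataset. Where they conflict, publish them all. Slopes k with standard errors SE may be summarised as Σ(k/SE²)/Σ(1/SE²), provided this is described as a weighted average of the datasets used. Classify the vacuolar proteins that behave consistently, and leave any response seen only once as unconfirmed, even for glucose limitation.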